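A hasty reader takes all the glow returning to a denatured fluorescent protein as evidence of folding. Yet the slowest part probably comes from immature molecules completing their light-emitting group. With no term for this, the fit reports a slow folding rate that is too low.

In perfusion MRI, a common model allows signal from grey and white matter but none from cerebrospinal fluid. The fluid does carry signal, which mostly gets assigned to grey matter and exaggerates its blood flow. The physics differs, but both fits push something they forbid into something they estimate.

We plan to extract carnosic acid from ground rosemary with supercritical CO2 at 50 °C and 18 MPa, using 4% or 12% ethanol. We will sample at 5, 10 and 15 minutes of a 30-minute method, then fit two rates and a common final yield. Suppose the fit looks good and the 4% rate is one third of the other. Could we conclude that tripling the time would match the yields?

This fit also forbids something, namely a difference in final yield.

| Case | Imposed | Estimate at risk |
|---|---|---|
| Protein | All recovery is folding | Folding rate, too low |
| MRI | Fluid is silent | Blood flow, too high |
| Rosemary | One plateau | Rate at 4%, too low |

Early in a run, a small plateau approached quickly can resemble a large one approached slowly. A good fit therefore cannot establish that tripling works, and the predicted recovery may be much too high.

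Weaker solvent can lower the plateau, but it can also keep extracting and almost catch up. Published results go both ways, so test the rosemary. Collect fractions under both conditions through the proposed 90 minutes, plot cumulative yield per gram without normalising to the endpoints, and fit independent plateaus. Share a plateau only if the curves converge, and read the benefit of tripling from the 4% curve itself.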